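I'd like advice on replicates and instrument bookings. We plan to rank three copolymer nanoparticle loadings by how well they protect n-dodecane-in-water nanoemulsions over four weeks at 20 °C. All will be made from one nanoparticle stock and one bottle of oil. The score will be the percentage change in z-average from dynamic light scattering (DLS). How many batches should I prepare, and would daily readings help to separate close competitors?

Variation between lots of material often spoils such rankings, but your single stock and bottle remove it. Before counting batches, though, notice that your score reduces a mixture of sizes to a single figure. Replication makes such a figure more precise, but cannot make it respond to a change that it fails to register.

For reasons that remain unclear, the z-average of these emulsions can be almost constant for four weeks while the distribution widens or even splits into two populations. Daily readings could give you a very precise tie between formulations that age quite differently. You might then choose the highest loading to be safe, when higher loadings actually tend to coarsen faster in this system.

Since a flat z-average can't establish stability, build the schedule around analytical centrifugation, which separates the sizes before measuring them. Book it for the day of preparation and weekly thereafter. Three independent batches per loading is a reasonable start, giving nine samples at each of five sessions. Begin with 1% v/v droplets, 2 mm cells and steps from 500 to 4000 rpm, and record DLS polydispersity on the same days as a cross-check.

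Rank the loadings by changes in the volume-weighted distribution, especially its standard deviation, alongside the mean and any second population. Call two loadings different only when the gap clearly exceeds the scatter between batches.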